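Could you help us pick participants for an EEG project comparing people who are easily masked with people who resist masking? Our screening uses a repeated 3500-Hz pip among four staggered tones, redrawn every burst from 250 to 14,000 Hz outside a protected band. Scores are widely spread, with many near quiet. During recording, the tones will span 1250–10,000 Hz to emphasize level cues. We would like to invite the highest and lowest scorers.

Screen again with the recording range before choosing anyone. Confining random tones to three octaves around the signal can remove easy segregation, raising thresholds by roughly 20 dB where density predicts only a few. Your resistant listeners have the most room to worsen, so the groups may converge.

Interleave both ranges and express thresholds relative to quiet. Set starting levels from a matched masker with tones within a third of an octave of the signal. Evidence for the shift's size is limited, so confirm that your groups still differ before booking EEG.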